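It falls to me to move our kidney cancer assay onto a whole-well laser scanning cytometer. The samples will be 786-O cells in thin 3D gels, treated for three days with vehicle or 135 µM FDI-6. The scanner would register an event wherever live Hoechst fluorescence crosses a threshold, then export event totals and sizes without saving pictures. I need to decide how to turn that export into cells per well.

That trigger would pass over many cells. Under this exposure, roughly one in two gel-grown 786-O cells lacks a Hoechst-visible nucleus, and an event table would hide the omission.

I'll take treated and vehicle wells to a microscope and overlay Hoechst, transmitted light and calcein, a live-cell body stain. If treated nuclei are missing, I'll try triggering on bodies. Since that workaround still has to prove itself, I'll compare it with blinded counts by eye. I'll also save images, so I can report the fractions with undetectable and fragmented nuclei together with nuclear size.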